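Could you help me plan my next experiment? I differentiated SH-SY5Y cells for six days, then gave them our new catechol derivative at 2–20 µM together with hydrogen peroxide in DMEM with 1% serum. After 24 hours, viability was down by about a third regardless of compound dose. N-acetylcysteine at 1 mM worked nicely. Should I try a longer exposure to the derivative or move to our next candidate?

Most people would trust the control and then pretreat or give up, but N-acetylcysteine protects in both DMEM and Neurobasal, so it cannot expose a medium-dependent miss. Your DMEM can mask rescue that Neurobasal reveals even with simultaneous addition.

Keep your timing. One day before dosing, transfer sister wells to serum-free Neurobasal-A containing 0.4% antioxidant-free B27. Titrate peroxide afresh, expecting to need less, and compare protection across media at similar injury. Add 5 µM carnosic acid as a reference. The case for switching rests on that compound alone, so yours may still be negative.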